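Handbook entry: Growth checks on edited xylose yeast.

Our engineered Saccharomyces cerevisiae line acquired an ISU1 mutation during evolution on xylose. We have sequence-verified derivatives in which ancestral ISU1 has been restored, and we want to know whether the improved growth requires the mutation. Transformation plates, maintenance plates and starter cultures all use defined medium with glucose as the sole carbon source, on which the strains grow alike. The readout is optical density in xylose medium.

Use the standard glucose starters and interpret the curves as usual. A different starter is called for when the usual one contains the test substrate, which can enrich new mutants that have regained the evolved trait. These derivatives first encounter xylose in the assay, so that concern does not apply.

1. Start about eight cultures from separate verified colonies, because wells filled from one starter are not independent.
2. Grow the evolved parent in the same medium, so that culture history cannot explain a difference.
3. Wash three times in carbon-free medium, because residual glucose would support some growth.
4. Inoculate xylose wells and glucose control wells at equal density. The controls distinguish poor xylose use from dead cells.
5. Follow each culture separately for at least five days, since averages conceal unusual replicates.
6. Sequence ISU1 from derivatives that grow like the parent, because mutations remain possible during the assay. If it is unchanged, retest isolates and sequence their genomes.

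Consistent loss of the improvement supports a requirement for the mutation. Uniform parental growth without new mutations indicates that it is dispensable.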